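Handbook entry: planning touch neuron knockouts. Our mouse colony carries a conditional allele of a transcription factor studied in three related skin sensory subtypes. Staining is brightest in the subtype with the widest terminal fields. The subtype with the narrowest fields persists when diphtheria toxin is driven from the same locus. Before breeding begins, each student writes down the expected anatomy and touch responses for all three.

Writing "unaffected" for the survivors could miss a real dependence, because expression too weak to kill may still shape a neuron.

1. Quantify their mRNA in situ, minus background, with knockout tissue as a check, because survival cannot establish absence.
2. If they express it, predict even narrower fields, because the lowest subtype can shift in the same direction as the others.
3. Measure response reliability across touch forces, because pass-or-fail scoring hides weakened sensation.
4. Run a pilot, because support for this pattern comes from one factor and cannot supply your effect size.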